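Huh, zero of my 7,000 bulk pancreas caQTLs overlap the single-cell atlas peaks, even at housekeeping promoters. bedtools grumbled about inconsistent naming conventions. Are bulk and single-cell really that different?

No, this is almost certainly a chromosome naming mismatch, with one file using chr1 and the other just 1. That is what the bedtools warning usually means, and real bulk and single-cell peaks should overlap extensively at promoters.

Run `cut -f1 file.bed | sort -u | head` on each file. If one lacks the prefix, add it with `sed 's/^/chr/' file.bed > fixed.bed`, after removing any header. Keep just the main chromosomes, since mitochondrial and scaffold names need separate handling. If the atlas has whole peak IDs such as chr1-1000-1500 in the first column, split them into three tab-separated columns.

Before rerunning, confirm that both files use the same genome build. Mixing hg19 and hg38 gives a low but nonzero overlap that is easier to mistake for biology, so use liftOver if they differ. If you're intersecting variants, the BED start should be the position minus one, and the end should be the position.

Then count hits with `bedtools intersect -u`, putting your caQTLs in `-a`. Most caQTL peaks should overlap the atlas, though lead variants will do so less often because many only tag the causal site. If it's still near zero, load both files in IGV and look at ACTB or GAPDH.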